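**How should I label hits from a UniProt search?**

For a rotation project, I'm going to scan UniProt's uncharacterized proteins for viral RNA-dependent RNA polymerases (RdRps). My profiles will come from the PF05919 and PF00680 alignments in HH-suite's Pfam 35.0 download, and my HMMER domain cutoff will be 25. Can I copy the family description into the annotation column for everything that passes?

The detail that matters is that your two alignments come from HH-suite. At 25, their profiles mainly catch proteins resembling reverse transcriptases (RTs), so copying descriptions can give you roughly ten times too many viral candidates.

Make a tree of each alignment. Named RdRps mark one group, while maturases and group II intron proteins mark the RT group. Build a profile per group and rescore your hits with both. People already use this approach, though it hasn't been benchmarked against tighter cutoffs. Write "candidate RdRp" only where the RdRp score wins.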